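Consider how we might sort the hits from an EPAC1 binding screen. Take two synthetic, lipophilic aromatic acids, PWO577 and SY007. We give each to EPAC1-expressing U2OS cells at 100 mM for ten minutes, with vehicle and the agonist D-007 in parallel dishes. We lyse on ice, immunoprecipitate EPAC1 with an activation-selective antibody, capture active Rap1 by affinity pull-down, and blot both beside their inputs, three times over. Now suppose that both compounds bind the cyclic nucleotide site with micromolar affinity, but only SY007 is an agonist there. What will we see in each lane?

Let's start with what goes into the dish. If we assume a rough molecular weight of 300 to 450, then 100 mM means 30 to 45 grams per litre. That is far beyond the likely solubility of a lipophilic aromatic acid in medium. Even from a 1 M DMSO stock, we would be adding 10% solvent. We should expect precipitate, overwhelmed buffering if we use the free acids, and membrane damage from whatever dissolves. Ten minutes is enough for that, and damaged cells lose both protein and the GTP needed to load Rap1. The dose looks like a unit error for 100 µM.

We should also ask whether the compounds could unfold EPAC1 and expose the antibody's epitope without activating it. At a nominal 100 mM, that is credible. At 100 µM, it is much less likely to dominate, and we have a check built in, because unfolded EPAC1 would not drive nucleotide exchange on Rap1. Both signals rising together would support real agonism.

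As written, then, we expect low signals with vehicle and strong signals in both assays with D-007, provided it is the cell-permeant form and those dishes do not receive damaging amounts of solvent. The PWO577 and SY007 lanes will be uninterpretable, most likely with weak or erratic Rap1-GTP, variable EPAC1 capture and possibly depleted inputs. We should correct the dose to about 100 µM, keep DMSO low and matched, and confirm that the medium stays clear and the cells intact. Then, assuming both compounds enter cells, SY007 should raise immunoprecipitated EPAC1 and Rap1-GTP, though not necessarily as much as D-007. PWO577 should resemble vehicle despite binding, and the inputs should be even across all lanes.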